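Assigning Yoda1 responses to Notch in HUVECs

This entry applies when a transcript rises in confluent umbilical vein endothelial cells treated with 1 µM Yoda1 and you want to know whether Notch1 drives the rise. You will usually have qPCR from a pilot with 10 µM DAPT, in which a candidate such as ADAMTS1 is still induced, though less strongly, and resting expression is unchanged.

1. Treat a loss of a third or less as inconclusive. DAPT can cut Yoda1-evoked calcium entry by about 30%, shrinking Notch-independent responses too. Unchanged resting expression does not exclude this.
2. Measure calcium with your own doses and inhibitor timing, because that estimate rests on limited evidence. Load 2 µM fura-2-AM for one hour, wash for 30 minutes, record a 60-second baseline and add Yoda1.
3. Integrate the baseline-subtracted 340/380 ratio over a fixed window covering the sustained response, then subtract the matching no-Yoda1 control. Report 1 − (inhibitor area / vehicle area). Do not deduct this from the transcript loss, since the relationship may be nonlinear.
4. Repeat with 5 µM GI254023X, including the calcium recording. This ADAM10 inhibitor should block cleavage while sparing entry.
5. Confirm blockade with cleaved Notch1 at 30 minutes and HES1, HEY1 and DLL4 at two hours. Normalise to the shared vehicle control, because inhibited baselines can approach background.
6. Claim dependence when calcium-sparing interventions also reduce induction. Both proteases have other substrates, so naming Notch1 requires NOTCH1 knockdown with its own calcium check.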